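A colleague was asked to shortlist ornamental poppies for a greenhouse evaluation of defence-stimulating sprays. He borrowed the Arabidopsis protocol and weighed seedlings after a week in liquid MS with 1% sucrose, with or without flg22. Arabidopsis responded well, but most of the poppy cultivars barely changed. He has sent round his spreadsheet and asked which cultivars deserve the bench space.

Most people would rank the cultivars and drop the apparent nonresponders. That could discard responsive poppies, because sucrose can suppress their growth response while leaving the Arabidopsis control convincing. He should first repeat the screen in sucrose-free liquid MS, with 5 µM flg22 or water and at least eight seedlings per treatment, in independent runs. Support for the sugar effect is limited, so otherwise identical 1% sucrose plates should run alongside. He should shortlist by sucrose-free inhibition relative to each cultivar's mock and label differences that disappear as medium-dependent.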